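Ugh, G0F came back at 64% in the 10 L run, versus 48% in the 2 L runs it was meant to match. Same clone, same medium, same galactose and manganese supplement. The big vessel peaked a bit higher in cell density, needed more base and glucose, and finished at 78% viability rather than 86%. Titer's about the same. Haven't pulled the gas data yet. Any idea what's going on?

My bet is CO2 accumulation in the 10 L. Poorer stripping increases base demand and osmolality, and both high CO2 and high osmolality can reduce galactosylation. The extra glucose suggests more lactate too, which drives the same cycle.

Pull the gas data and overlay pCO2, lactate, osmolality, ammonia and offline pH for both scales. If pCO2 diverged first, especially beyond about 120 to 150 mmHg, increase air sparging or use larger bubbles. If lactate led, look for a pH probe offset, oxygen dips or poor mixing at the base inlet. Widening the pH deadband and holding glucose around 2 to 4 g/L should help.

Next is the higher cell density, which can mean more ammonia and less supplement per cell. Check residual galactose in your retains. If it ran low, dose by cell demand, and if ammonia was high, trim glutamine or asparagine. Check the manganese addition record and medium lots while you're there.

The lower viability could also contribute through released galactosidase, though I doubt it explains 16 points. Run glycans on any earlier retains. A gap that opens only at the end argues for harvesting at about 85% viability.

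Before repeating the 10 L, run a 2 L with its pCO2 profile imposed, alongside a control. If that reproduces the shift, fix the gassing. More manganese and galactose is the fallback, but may only partly compensate.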